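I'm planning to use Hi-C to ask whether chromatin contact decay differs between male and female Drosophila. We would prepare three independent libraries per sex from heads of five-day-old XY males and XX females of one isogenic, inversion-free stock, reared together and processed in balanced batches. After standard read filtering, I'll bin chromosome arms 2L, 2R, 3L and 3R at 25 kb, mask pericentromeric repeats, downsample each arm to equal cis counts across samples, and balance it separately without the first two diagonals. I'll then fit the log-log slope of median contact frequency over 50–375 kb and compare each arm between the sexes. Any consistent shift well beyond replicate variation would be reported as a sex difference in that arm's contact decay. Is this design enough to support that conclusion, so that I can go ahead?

The largest built-in difference between your samples is the X chromosome. Fly homologs pair in somatic cells, and Hi-C counts contacts between them as cis, so a paired female X and a single male X could give different curves even with identical folding. Your four arms are present in two copies in both sexes, which removes that problem, and the inversion-free, isogenic stock rules out rearrangements as a cause.

The sex chromosomes also change the share of reads that falls on autosomes, and could influence weights in a genome-wide balancing. Because you equalize cis counts and balance each arm separately, neither should reach your slopes. Misassigned Y reads should fall mainly in the repeats you mask. The Y might alter autosomal chromatin by drawing away heterochromatin proteins, but that would be a real sex difference.

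Fixation, digestion and ligation can each tilt a decay curve. With balanced batches, I would expect that variation to show up among replicates without tracking sex. Unligated and self-ligated fragments mostly occupy the two diagonals you exclude, and your fit begins beyond them. At 25 kb, the window gives fourteen distances, and at ordinary sequencing depth these should be well enough populated for stable medians.

Using heads avoids the gross mismatch between ovaries and testes. Heads still contain a mixture of cell types, so the slope is a tissue average, and a shift could arise through folding, pairing or cell proportions. Those are possible explanations for the difference you propose to report, and your claim does not depend on choosing among them. Three independent libraries per sex could miss a subtle effect, but they suit your criterion of a consistent shift well beyond replicate variation.

I am fairly confident that the design supports a sex difference in an arm's contact decay in the heads of this stock. Go ahead as planned.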